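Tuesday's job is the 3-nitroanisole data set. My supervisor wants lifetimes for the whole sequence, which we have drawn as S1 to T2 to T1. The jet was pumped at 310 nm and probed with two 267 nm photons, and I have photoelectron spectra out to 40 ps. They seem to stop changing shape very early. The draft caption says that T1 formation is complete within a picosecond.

Can I defend that caption? Only if we could have seen T2. The probe mostly strips off the excited electron without moving the hole, so a deep hole in T2 would send it toward a high cation state. Population might wait there unseen while my fit skips the step.

I need configurations for all three states, with a separate triplet calculation. If no low singlet shares T2's configuration, that is a warning. For each state I'll delete the excited electron, find the matching cation, and compute both energies at the excited geometry. Our electrons should carry about 9.3 eV minus that difference.

If T2 comes out marginal or negative, I'll ask for an extreme-ultraviolet run covering high binding energies. Meanwhile I can try transient absorption in cyclohexane at 310 nm. One band falling as another rises would support accumulation, provided calculated absorptions match. Cooling could fool me, so I'll want a second solvent and gas-phase confirmation. Those solution constants cannot become jet lifetimes.

This is still conjecture. With ample energy for every channel, I'll return to fast decay or overlap.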